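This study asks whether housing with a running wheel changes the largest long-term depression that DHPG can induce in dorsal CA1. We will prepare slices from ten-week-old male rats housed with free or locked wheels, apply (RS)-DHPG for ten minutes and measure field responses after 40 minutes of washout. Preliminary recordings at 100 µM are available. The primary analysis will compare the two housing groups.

Maximal depression will be measured at 1 mM and checked at 3 mM, because 100 µM yields only about half of it and confounds capacity with sensitivity. Other slices will receive vehicle, 10, 30, 100 or 300 µM. We will fit LTD = maximum × C^h / (EC50^h + C^h), where C is concentration and h is free, and compare maxima by an extra sum-of-squares F test. Support for this range is limited, so each group must show a well-constrained plateau, with similar depression at 1 and 3 mM.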